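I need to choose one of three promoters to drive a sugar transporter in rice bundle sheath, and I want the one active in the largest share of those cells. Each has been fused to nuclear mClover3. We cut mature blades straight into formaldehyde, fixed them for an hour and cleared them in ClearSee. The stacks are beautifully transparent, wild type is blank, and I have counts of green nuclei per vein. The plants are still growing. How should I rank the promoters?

Repeat the preparation before ranking them. An hour of fixation without scraping can let mClover3 fade in ClearSee, so a modest but uniform promoter could look patchy. Blank wild type cannot reveal that loss.

This protein needs both scraping and three hours of fixation. The 1.5 hours that serves tdTomato, mKOκ and mTurquoise2 is too short, and mNeonGreen is no substitute because even overnight fixation preserves it poorly.

Scrape the wet adaxial face two or three times with a razor, sparing the bundle sheath. Cut 5 mm pieces into fresh 4% formaldehyde with 0.1% Silwet L-77. Keep them under vacuum for three hours at room temperature, cycling it five times initially and then every 15 minutes. Rinse twice for a minute in phosphate-buffered saline and clear as before.

The size of the loss is unknown, so your old counts cannot be corrected. First compare live scraped, freshly fixed and cleared pieces of one positive leaf at equal settings and depth. Once shallow nuclei stay bright, recount and rank by the fraction of bundle sheath cells labelled.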